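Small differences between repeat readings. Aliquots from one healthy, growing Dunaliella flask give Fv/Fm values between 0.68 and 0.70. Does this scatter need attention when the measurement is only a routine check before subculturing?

No, that scatter is normal, so go ahead and subculture. Values of 0.68 to 0.70 are typical of healthy Dunaliella, and a spread of 0.02 is what you would expect from instrument noise and small differences in mixing and dark adaptation.

For a routine check, one or two aliquots are enough. Swirl the flask, dark-adapt for a consistent 10 to 15 minutes, and measure at about the same time of day with the same settings. Use a fresh aliquot for a repeat, or wait a few minutes, because closely spaced flashes can lower the reading.

Log this flask as 0.69 and use it as your baseline. I would only look further if readings fell below about 0.60 or declined over successive transfers, especially alongside slower growth, clumping or loss of motility.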